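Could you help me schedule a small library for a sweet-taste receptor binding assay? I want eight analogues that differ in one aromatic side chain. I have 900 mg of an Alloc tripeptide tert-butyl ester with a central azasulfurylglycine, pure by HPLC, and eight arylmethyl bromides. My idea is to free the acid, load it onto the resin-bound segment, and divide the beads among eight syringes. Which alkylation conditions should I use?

All eight analogues depend on the shared coupling, which needs changing. With hydrogen on the sulfonyl-bound hydrazide nitrogen, activation can leave most chains with only the fragment's first residue, losing the very site you want to alkylate.

1. Block that nitrogen using Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature. Budget for losing about a third through chromatography.
2. Release the acid with 1:1 TFA/dichloromethane over 1.5 hours.
3. Load it for 18 hours in DMF with acid, DIC and HOBt at 1.25 equivalents each, then cap with acetic anhydride.
4. Expose the nitrogen with two 30-minute treatments of 20% piperidine in DMF. Alloc keeps the N-terminus blocked.
5. Confirm intact peptide by LC-MS before dividing the beads, since precedent is narrow and Kaiser tests miss deletion.
6. Give each portion its bromide and 40% aqueous tetraethylammonium hydroxide, 3 equivalents each, in DMF for 18 hours.

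Expect half to three-quarters monoalkylation. Compare the unalkylated and dialkylated peaks before repeating any reaction.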